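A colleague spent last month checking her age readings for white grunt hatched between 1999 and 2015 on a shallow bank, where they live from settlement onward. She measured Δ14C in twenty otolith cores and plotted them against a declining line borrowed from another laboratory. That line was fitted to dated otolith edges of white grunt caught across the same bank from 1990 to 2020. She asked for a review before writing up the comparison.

Borrowing a line causes trouble when it records something different from local fish. A coral that reads high, for example, makes undercounted ages look right. Her line already comes from known-age otolith material of the same species, bank and period, so there is no coral offset to measure.

She should proceed with it unadjusted. If the cores fall within its prediction intervals, and shifting all ages by one to three years either way increases the summed squared residuals, her readings are supported. A near tie would leave a one-year bias possible.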